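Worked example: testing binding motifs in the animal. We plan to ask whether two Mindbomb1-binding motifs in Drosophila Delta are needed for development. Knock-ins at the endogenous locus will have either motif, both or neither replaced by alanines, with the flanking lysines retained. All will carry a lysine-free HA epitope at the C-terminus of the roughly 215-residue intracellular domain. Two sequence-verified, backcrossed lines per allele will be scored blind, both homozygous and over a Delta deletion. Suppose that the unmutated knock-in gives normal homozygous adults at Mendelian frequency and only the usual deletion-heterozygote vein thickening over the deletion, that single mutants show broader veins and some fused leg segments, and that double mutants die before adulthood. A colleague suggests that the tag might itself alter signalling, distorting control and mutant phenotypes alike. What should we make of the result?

The colleague's suggestion has a reasonable basis. Delta's intracellular domain governs its ubiquitination and endocytosis, and a C-terminal tag could disturb trafficking or mask a terminal binding site. To account for these results, though, the tag would have to either impair Delta substantially by itself or cause defects specifically when the motifs are altered.

The unmutated knock-in tests the first possibility well. Delta is dosage sensitive, so losing just one copy visibly thickens the veins. An appreciably weakened tagged allele should produce defects in homozygotes or worsen the phenotype over the deletion, while a markedly overactive one should suppress that phenotype. Neither happens. The tag also adds no lysines that could serve as substitute ubiquitin acceptors. An interaction confined to the mutants is not strictly excluded, but nothing points to it, and a short epitope that is silent even at half dosage is unlikely to make the difference between normal development and death. At most, it might modestly shift severity.

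A second possibility is that the alanine substitutions reduce protein abundance or surface delivery. Short replacements in a largely disordered cytoplasmic tail are unlikely to misfold the extracellular ligand, and retaining the flanking lysines avoids simply removing ubiquitination sites. Surface staining and binding measurements would refine the mechanism, but the developmental requirement does not depend on them.

The result should be accepted as showing that both motifs contribute to Delta function in the animal. Broader veins and fused leg segments are characteristic of reduced Notch signalling, so each motif is needed for fully normal development. Survival of the single mutants and death of the double mutants indicate partly overlapping functions that are together essential for reaching adulthood. This fits impaired activation by Mindbomb1, although lethality alone does not make the double mutant a null. There is no need to rebuild the series without the tag.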